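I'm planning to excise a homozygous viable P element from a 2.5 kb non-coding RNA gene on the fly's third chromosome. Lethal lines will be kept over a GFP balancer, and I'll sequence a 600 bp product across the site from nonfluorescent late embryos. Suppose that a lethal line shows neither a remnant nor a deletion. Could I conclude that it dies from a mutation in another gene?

The usual fear is that the balancer's normal copy would mask a deletion, but choosing nonfluorescent embryos takes care of that. My concern is that you would be clearing a long stretch of repaired DNA after examining a short one. When damage can be separated from a break by untouched sequence, finding the break neatly healed doesn't exclude it.

Most of your RNA gene lies outside the 600 bp. A lethal change there would give exactly the result you describe, and you would discard a real allele as an unrelated hit.

Excision lines with no trace of the P element can harbour very small indels 1–2 kb away. These probably arise during repair, at an unknown rate. For now, you could record only "element lost, insertion site intact, flanks unsequenced; cause of phenotype undetermined."

To go further, use the embryo DNA to sequence overlapping products across the whole gene, its promoter and at least 2 kb on each side of the site. Compare them with the parental insertion stock and background strain, and re-amplify to confirm any unique change, however small. Then test the line against a spanning deficiency and independent alleles. Complementing the deficiency would support your other gene. Failing both tests would implicate this locus, which you should confirm by transgenic rescue.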